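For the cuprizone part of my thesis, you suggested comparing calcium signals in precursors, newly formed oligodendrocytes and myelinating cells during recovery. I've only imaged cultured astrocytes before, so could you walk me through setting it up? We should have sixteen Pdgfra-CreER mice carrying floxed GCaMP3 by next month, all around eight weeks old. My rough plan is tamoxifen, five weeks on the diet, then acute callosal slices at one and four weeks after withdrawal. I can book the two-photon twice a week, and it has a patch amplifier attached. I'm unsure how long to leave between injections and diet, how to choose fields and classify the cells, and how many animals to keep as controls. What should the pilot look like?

Pilot with four mice, first confirming that myelinating cells give usable signals. GCaMP3 can fade as oligodendrocytes mature, which could hide your third group, though your line may differ.

1. Give tamoxifen (75 mg/kg daily for five days), then wait two weeks.
2. Feed three mice 0.2% cuprizone and one normal chow. Confirm demyelination histologically in one at withdrawal, and image the others during recovery.
3. Choose three caudal callosal fields anatomically. Image at 920 nm and 2 to 4 Hz for five minutes, finishing with ATP as a positive control.
4. Patch and fill a subset, then classify using PDGFRα (precursors), BCAS1 (newly formed) and ASPA with MBP-positive internodes (myelinating). Stain fixed sections with anti-GFP to check for myelinating cells missed live.

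Stagger the remaining twelve around your bookings, with three treated and three controls per time point for preliminary estimates. If mature cells stay dark, patch under transmitted light and load Fluo-4 through the pipette at every stage.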